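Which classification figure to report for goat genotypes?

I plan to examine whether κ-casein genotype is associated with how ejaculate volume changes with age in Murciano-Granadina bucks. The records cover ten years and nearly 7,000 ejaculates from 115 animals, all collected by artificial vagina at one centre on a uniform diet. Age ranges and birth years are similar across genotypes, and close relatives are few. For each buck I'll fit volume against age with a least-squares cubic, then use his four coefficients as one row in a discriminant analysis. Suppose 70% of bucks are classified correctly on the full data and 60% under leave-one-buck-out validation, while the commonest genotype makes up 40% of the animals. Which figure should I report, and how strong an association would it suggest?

Let's follow one buck through the centre. He gives roughly 60 ejaculates over his time there, and each reflects his age, the season, how aroused he is and how recently his glands were emptied. A hot spell or a busy week can lower several collections in a row, so his residuals are probably serially correlated. Volume is read at collection, leaving little opportunity for handling to alter it.

Does that correlation hurt us? It would make the usual standard errors on his cubic too small, but we never use them. Least-squares coefficients remain unbiased under correlated errors, although they are noisier than 60 independent records would suggest. He then becomes a single row, and when we leave him out, his whole history goes with him. To manufacture successful classification, those runs of high or low volume would have to track genotype across different bucks. With one centre, one diet, similar ages and birth years, and few relatives, we have little reason to expect that. The extra noise is more likely to weaken the association.

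Next we compare the two figures. The 70% scores the rule on the animals that built it, so it includes some fitting to their quirks. The 60% scores it on bucks it has not seen. With 115 animals, that carries a rough 95% margin of nine percentage points, comfortably above the 40% we would get by always guessing the commonest genotype.

So we report the cross-validated 60% beside the 40% baseline, giving 70% only as the apparent fit. That is about 69 bucks correct against 46, and errors fall by a third. It suggests a moderate association between κ-casein genotype and the volume-by-age curve, too weak to genotype individuals and not proof of causation. Because the coefficients include the intercept, we should plot the genotype curves to see whether they differ in overall level, change with age, or both.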